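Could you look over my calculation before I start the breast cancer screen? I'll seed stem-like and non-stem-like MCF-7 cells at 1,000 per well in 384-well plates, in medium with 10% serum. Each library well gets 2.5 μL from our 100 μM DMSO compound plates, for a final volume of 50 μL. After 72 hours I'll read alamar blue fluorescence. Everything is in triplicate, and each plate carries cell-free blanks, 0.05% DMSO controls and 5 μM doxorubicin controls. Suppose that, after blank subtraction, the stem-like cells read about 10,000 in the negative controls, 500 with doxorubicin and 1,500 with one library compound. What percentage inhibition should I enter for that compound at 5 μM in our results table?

I'll follow what goes into a library well. Diluting 2.5 μL of 100 μM stock to 50 μL gives 5 μM, as intended. But the solvent comes along too, and if those plates are in neat DMSO, the well contains 5% DMSO. That is a hundred times the 0.05% in the negative controls.

Is that enough to matter? MCF-7 cells generally tolerate a few tenths of a percent, while growth begins to suffer at roughly 1–2%. The DMSO stays in the well for all 72 hours, and at 5% I'd expect severe growth arrest and considerable death. Few healthy cells would remain to reduce the alamar blue, so solvent alone could easily explain a reading of 1,500. Neither the cell-free blanks nor the dilute vehicle controls correct for that.

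The arithmetic gives 85% inhibition against the negative control, or 89.5% if doxorubicin defines complete inhibition, from 8,500 divided by 9,500. Both numbers combine any compound effect with solvent toxicity, and I can't separate them from these readings.

So I wouldn't enter a percentage for this compound. As planned, nearly the whole library would look strongly inhibitory. Before starting, I'd switch to 25 nL of 10 mM stock, or dilute 10 mM stock 1:100 in medium and add 2.5 μL, either of which gives 5 μM in 0.05% DMSO. If the plates are already such aqueous intermediates, containing 1% DMSO, the calculation stands. If they are neat DMSO, you need stronger stocks, because matching the controls at 5% would leave little usable signal.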